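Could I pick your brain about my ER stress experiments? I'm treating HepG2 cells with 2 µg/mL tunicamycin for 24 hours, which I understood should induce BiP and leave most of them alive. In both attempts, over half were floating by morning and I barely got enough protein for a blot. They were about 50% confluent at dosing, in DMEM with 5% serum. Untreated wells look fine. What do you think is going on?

My best bet is that the cells are getting a harsher treatment than you intended, because HepG2 usually tolerate 2 µg/mL for 24 hours. I would consider these causes, in order:

1. The effective dose is too high for your conditions. Fairly sparse cells in 5% serum can be more sensitive, and tunicamycin is a mixture whose potency varies between lots. Seed 48 hours ahead, dose at 70 to 80% confluence in fresh medium with 10% serum, and try 0.5 to 1 µg/mL. Check the glucose too, since depleted low-glucose DMEM adds ER stress.
2. The stock is stronger than you think. Two identical failures would fit a dilution error, especially if you used the same tube. Recheck the vial mass and the volume added, and make sure it dissolved fully. A 2 mg/mL stock in DMSO needs 1 µL per mL of medium.
3. The solvent is contributing, which untreated wells would not reveal. Keep DMSO at about 0.1%, include a matched vehicle well, and premix the drug into warm medium. If the stock is in alkali, check that it does not shift the pH.

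One plate should sort this out. Run vehicle and 0.25, 0.5, 1 and 2 µg/mL under both your current conditions and the denser, 10% serum conditions, inspecting at 8, 16 and 24 hours. Death with vehicle implicates the solvent, while survival only in the denser cultures points to the conditions. If even the lowest dose kills in both, replace the stock.

Stain some floaters with trypan blue as well. Tunicamycin can weaken adhesion, so if they are alive, use collagen-coated plates and pellet the floaters into your lysate.

For the blot, harvest at about 16 hours, when BiP is usually clearly up, and lyse each well of a six-well plate in 80 to 100 µL. If tunicamycin remains troublesome, 100 to 300 nM thapsigargin for 16 hours is a good substitute.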